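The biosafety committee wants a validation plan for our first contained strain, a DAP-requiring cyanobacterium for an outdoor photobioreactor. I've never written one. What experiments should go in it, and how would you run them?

Build the plan around escape frequency, environmental survival and gene transfer, agreeing pass criteria with the committee first. Use three independent cultures and wild-type controls.

1. Confirm complete segregation by PCR and sequencing, since cyanobacteria carry multiple chromosome copies.
2. Plate 10^9 washed cells per culture on DAP-free medium under light for four weeks. Fewer than one escapee per 10^8 is a common benchmark. Spike in wild type to verify recovery. Weak-walled escapees may burst on ordinary agar, though this is uncertain in cyanobacteria, so also plate with an osmotic stabiliser your strain tolerates and report the higher frequency.
3. Repeat after 100 generations with DAP.
4. Follow survival for a month in contained site water and soil, including unsterilised samples, because other bacteria may supply DAP. Count survivors on DAP plates.
5. Co-culture to test marker transfer outward and restoration of DAP synthesis.
6. Validate effluent disinfection at peak density, leak detection and spill response.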